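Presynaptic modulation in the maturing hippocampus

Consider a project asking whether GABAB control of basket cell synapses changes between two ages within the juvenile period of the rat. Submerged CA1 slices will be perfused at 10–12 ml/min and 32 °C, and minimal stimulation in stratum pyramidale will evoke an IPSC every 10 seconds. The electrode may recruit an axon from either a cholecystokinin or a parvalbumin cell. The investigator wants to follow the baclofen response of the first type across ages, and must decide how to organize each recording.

Cannabinoid sensitivity marks a putative cholecystokinin input. The agonist WIN-55,212 is customarily saved for last because it is assumed not to wash out, but that leaves the input unidentified until the experiment is over. In this preparation, a short exposure is reversible and can come first.

After a 5-minute baseline, apply 1 µM WIN for 2 minutes and stop, even if the response is still falling. Sensitive IPSCs decline by about 40%. Because minimal responses fluctuate, average the sweeps covering the dip, failures included, and compare them with baseline windows of equal length. Wash in antagonist-free solution until the amplitude is stably restored, which takes roughly 5 minutes, and reject recordings that never recover.

Next give 10 µM baclofen for 5 minutes, measuring during minutes 3–5. Replace it with 5 µM CGP-55845 for 5 minutes, where recovery distinguishes inhibition from rundown.

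Baclofen still inhibits these inputs strongly, although a small influence of leftover WIN has not been ruled out. Since a developmental comparison depends on exact effect sizes, include baclofen-first controls at both ages.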